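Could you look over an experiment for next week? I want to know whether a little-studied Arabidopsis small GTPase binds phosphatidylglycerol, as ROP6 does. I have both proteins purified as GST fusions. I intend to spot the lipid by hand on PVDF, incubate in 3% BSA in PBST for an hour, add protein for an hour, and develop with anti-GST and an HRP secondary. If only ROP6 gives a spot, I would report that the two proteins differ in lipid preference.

The detail that matters is the hour your membrane spends in BSA before it meets any protein. On hand-spotted PVDF, that order can leave spots much fainter, erratic or missing, and ROP6 with phosphatidylglycerol is one of the pairs known to do better when blocker and protein arrive together. A blank for your GTPase would therefore not establish a difference in preference. One 1.5-hour combined incubation gives clearer, more repeatable spots with blank negative controls. The added time could explain part of the gain, though bench experience suggests it adds little.

1. Dissolve the lipid in 65:35:8 chloroform:methanol:water, and make tenfold dilutions from 10 to 0.01 mg/mL.
2. Spot 0.5–1 µL of each onto three PVDF membranes, adding a solvent spot and nonbinding lipids. Dry for 30–60 minutes.
3. Make fresh 3% BSA in PBS with 0.1% Tween 20 (PBST). Divide it among three dishes, and mix in your GTPase, ROP6 or an unrelated GST fusion, all at the same concentration within 1–5 µg/mL. ROP6 provides your known binding pair.
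4. **Lay each dry membrane directly in its dish, with no earlier blocking, and rock for 1.5 hours at room temperature.**
5. Wash four times for 10 minutes each in PBST.
6. Incubate with anti-GST in blocking buffer for one hour at room temperature, and repeat the washes. Do the same with the HRP secondary, washing again afterwards.
7. Image the membranes together by chemiluminescence, avoiding saturation.

If the signal is weak, raise the lipid concentration, since signal rises with it until saturation. Bench experience suggests that bigger spots add little and that extra protein risks background.

Either overlay format can produce false positives, so treat a spot from the new GTPase as a candidate interaction. Confirm it by liposome sedimentation, with ROP6 alongside, before reporting how the two proteins compare.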